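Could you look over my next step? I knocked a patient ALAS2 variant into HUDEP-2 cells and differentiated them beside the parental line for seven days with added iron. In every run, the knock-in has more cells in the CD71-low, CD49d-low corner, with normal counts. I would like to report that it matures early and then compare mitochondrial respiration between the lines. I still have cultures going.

Hold that claim until you have seen the nuclei. Both markers can drop in heme-starved, iron-loaded cells that are less mature, so CD49d cannot vouch for CD71. This rests on limited evidence, and your slides must decide.

First, have May-Grünwald-Giemsa cytospins staged blind by size and chromatin condensation. Second, repeat differentiation with 1 mM 5-aminolevulinic acid. If the knock-in looks younger and this bypass restores heme and mature forms, report impaired maturation and disclose the conflicting flow result. Finally, measure respiration against unsorted parental cells collected early enough to look no older than the knock-in.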